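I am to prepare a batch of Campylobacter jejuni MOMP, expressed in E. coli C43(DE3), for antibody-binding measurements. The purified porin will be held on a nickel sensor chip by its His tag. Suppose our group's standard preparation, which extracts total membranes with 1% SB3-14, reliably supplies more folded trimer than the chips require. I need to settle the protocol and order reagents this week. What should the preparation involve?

I can think of two places where this protein causes trouble. One is sarkosyl pre-extraction. After that treatment, MOMP made in E. coli stays insoluble in SB3-14, LDAO and octyl-POE, and it is easy to blame misfolding. Our preparation starts from untreated total membranes, so it already avoids that problem.

The other is tag removal. TEV protease appears to be inactive in SB3-14, though that may not hold under every condition, and Elugent is the detergent to choose when cleavage follows. But my protein attaches to the chip through its tag. There will be no cleavage, so the protease's behaviour has no bearing on this job. Changing detergent would mean revalidating a preparation that already gives me enough.

These are my steps.

1. I will break the cells, clear the debris and collect total membranes by ultracentrifugation.
2. I will homogenise the membranes in our usual buffer with 1% SB3-14 and mix for our standard extraction time.
3. I will spin at 100,000 × g for an hour and keep the supernatant, saving a little of each fraction for a gel.
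4. I will bind the extract to nickel resin, wash with low imidazole and elute with high imidazole. Every buffer will contain our usual detergent concentration so that the porin stays dissolved.
5. I will run gel filtration into the detergent-containing sensor buffer and pool the trimer peak. This also removes the imidazole, which would compete with the tag for the chip.
6. I will check purity on a gel, measure the protein concentration and load the chip.

The order therefore needs only our regular reagents. I am keeping 1% SB3-14 and leaving the tag on.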